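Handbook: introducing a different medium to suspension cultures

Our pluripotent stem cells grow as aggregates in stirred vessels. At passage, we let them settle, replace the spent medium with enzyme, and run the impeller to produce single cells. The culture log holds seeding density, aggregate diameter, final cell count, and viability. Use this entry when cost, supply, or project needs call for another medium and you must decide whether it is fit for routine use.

Base the decision on the fraction of cells recovered. Stirred dissociation in a new medium can destroy half the culture while viability passes, since cells that burst or become tangled in DNA never reach the counter.

1. Run an expendable vessel beside the established medium, whose replicate harvests set your acceptance limit.
2. Sample with all aggregates suspended, because settling biases the count. Note the volume left.
3. Digest the sample in a tube for the same time as the vessel, flicking occasionally and triturating only at the end. Triplicate counts, corrected for concentration, show what was available.
4. Harvest, then divide total cells collected by pre-harvest density times remaining volume. This reveals losses that viability misses.
5. If the tube gives far more cells per mL of culture, suspect shear before overdigestion, because enzyme exposure was equal. This explanation is unproven, so test slower stirring or gentle external dissociation while retaining the old medium.
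6. Require steady recovery, expansion, and morphology over at least three vessel-to-vessel passages, because growth can fade after a strong start.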